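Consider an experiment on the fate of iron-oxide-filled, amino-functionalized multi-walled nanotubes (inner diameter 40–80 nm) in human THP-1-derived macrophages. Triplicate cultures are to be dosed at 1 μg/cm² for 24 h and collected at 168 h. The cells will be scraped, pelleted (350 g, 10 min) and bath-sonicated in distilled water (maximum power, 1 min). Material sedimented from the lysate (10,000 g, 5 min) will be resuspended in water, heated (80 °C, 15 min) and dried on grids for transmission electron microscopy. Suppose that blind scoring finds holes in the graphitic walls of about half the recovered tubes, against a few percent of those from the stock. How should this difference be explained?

If attributing the holes to macrophages proved wrong, the likeliest hidden cause would be recovery, since only the cell-derived tubes are scraped, sonicated, centrifuged and heated. Blind scoring against stock cannot reveal damage from those steps. They would, however, have to perforate nearly half the tubes to explain the result. Centrifugation at 10,000 g exerts negligible force compared with the strength of graphitic walls, and water at 80 °C is far too mild to etch them. Prolonged or intense sonication can shorten tubes and add defects, but one minute in a bath is comparable to routine dispersion and is unlikely to excavate holes through multiple layers.

A subtler possibility is that the iron oxide catalyses oxidation during heating. That requires a supply of peroxide, and the material has by then been sedimented from the lysate and resuspended in water, leaving most soluble reactants behind. Fifteen minutes with residual traces is a very small exposure compared with up to a week inside cells that continually generate oxidants.

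Recovery could also favour some tubes over others. Even so, raising a few percent of pre-existing damaged tubes to half would need a selective enrichment of roughly twentyfold or more, for which there is no evident mechanism. Small, heavily degraded fragments are more likely to remain in the supernatant, so that damage would be understated.

The difference is therefore best explained by oxidative degradation in the macrophages. Superoxide and hydrogen peroxide generated around the engulfed tubes give rise to stronger oxidants, which attack defects and functionalized sites and enlarge them into holes. Iron released in acidic phagolysosomes plausibly assists through Fenton chemistry, although the images alone do not establish that pathway. Stock tubes spiked into lysate and recovered identically would be a simple confirmation, and should remain near the baseline of a few percent.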